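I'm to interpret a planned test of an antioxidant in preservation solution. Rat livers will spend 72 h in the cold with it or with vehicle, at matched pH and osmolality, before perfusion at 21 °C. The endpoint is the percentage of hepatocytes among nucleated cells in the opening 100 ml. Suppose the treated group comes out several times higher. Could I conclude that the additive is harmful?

Most people would first blame the solvent or a shift in the solution, but the matched vehicle covers that. What bothers me is that we'd be taking a snapshot at the start of a long release and reading it as the total. That works only if worse damage always puts more recognisable cells into the fluid straight away. Cells that have fallen apart, or have yet to let go, contribute nothing, so a tissue can look quiet because it is very badly hurt.

Our vehicle livers are just such tissue. After 72 h, their first-effluent hepatocyte share can be around an eighth of what 24 h produces, although neither lysis nor slow detachment has been shown to be the reason. An additive that made three days resemble one could therefore give exactly the rise I'm imagining. I couldn't tell harm from protection, and might condemn a useful compound.

I need to grade these livers on the whole recirculation, which captures the intact hepatocytes that severely injured organs release late. I'll ask for the opening 100 ml to be diverted and about 400 ml recirculated for three hours, under the same pressure limits in both arms. We'll sample the mixed perfusate before flushing and process it within an hour. I'll argue for harm only if the treated group's share is higher there, supported by absolute counts, higher aspartate aminotransferase and poorer bile output.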